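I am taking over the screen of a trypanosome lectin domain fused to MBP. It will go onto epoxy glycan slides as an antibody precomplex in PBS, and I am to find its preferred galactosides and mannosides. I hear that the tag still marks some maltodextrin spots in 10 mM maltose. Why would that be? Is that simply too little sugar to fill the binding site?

The arithmetic argues against my guess. A concentration of 10 mM is roughly 10,000 times the Kd for maltose, which is ample to saturate MBP in solution. Signals nevertheless remain on maltotriose and longer maltodextrins, so I cannot predict a blank spot from occupancy in solution.

Maltotriose at the same concentration, with competitor in the washes, does remove the visible signals. It binds MBP about six times more tightly, and that is probably why it works better, though the explanation is not proven. I do not need to settle the mechanism to choose my buffer.

I will hold the fusion and antibodies on ice for 15 minutes in PBS at pH 7.4 with 0.1% BSA and 10 mM maltotriose, apply the mixture, and wash with competitor present. Two more arrays will get MBP alone at matching molarity with the same antibodies, one with maltotriose and one without. I will discard any spot that survives in the blocked control and assign to the lectin only the remaining glycans whose replicates are all positive.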